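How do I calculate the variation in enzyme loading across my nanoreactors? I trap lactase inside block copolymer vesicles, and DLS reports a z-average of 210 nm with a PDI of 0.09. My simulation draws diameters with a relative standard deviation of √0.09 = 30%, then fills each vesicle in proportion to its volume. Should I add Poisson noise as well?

Poisson loading is a reasonable starting assumption, but fix the 30% first. Volume goes as radius cubed, so relative volume spread is roughly triple the radius spread, and your PDI cannot supply that input. It reflects a subtle feature of an intensity-weighted decay. Its square root may considerably overstate a narrow distribution yet understate a mixed one, so no correction factor rescues it.

Start with TEM to see whether you have only vesicles, since solid spheres have no cavity to fill. Next, obtain a small-angle X-ray curve on a roughly 1% w/w dispersion, covering the first minimum near π/R. Fit independent Gaussians for the mid-membrane radius R and wall thickness T, including instrument resolution and fixing the stabilizer coil size at Rg = √(contour length × Kuhn length/6). This presumes unaggregated, single-walled vesicles. The width is model-dependent, and you can check it by sizing several hundred in cryo-TEM images.

Now draw R and T from those distributions, calculate V ≈ (4π/3)(R − T/2)³, and draw each enzyme count from a Poisson distribution with mean cV, where c is the entrapped number concentration.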